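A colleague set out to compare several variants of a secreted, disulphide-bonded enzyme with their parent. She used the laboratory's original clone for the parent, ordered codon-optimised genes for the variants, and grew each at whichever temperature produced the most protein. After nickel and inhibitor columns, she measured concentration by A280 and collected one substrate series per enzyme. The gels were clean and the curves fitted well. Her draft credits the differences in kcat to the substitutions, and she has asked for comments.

The draft's conclusion does not yet follow, because the gene background and growth temperature changed along with the amino acids. For an enzyme that folds with difficulty, those two factors can move the apparent kcat of an identical protein severalfold. The inhibitor column offers no guarantee, since an impaired molecule may still bind and then be counted by A280. Even a threefold difference could be unrelated to the substitution.

She should repeat the comparison as follows, giving priority to the first three steps.

1. Rebuild the set on one coding sequence, so that only the mutated codons differ.
2. Purify the parent from cultures at 30 °C and 37 °C, and select the temperature giving higher specific activity. A non-optimised gene at 30 °C is a sensible first try. The best yield may come with poorer enzyme.
3. Hold that temperature, the host, the induction and the purification constant. Grow larger volumes of weak producers.
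4. Prepare each enzyme independently several times, and weigh differences against that scatter. A good fit does not measure preparation quality.
5. Where a titrant exists, use kcat = Vmax/[active sites] and report [active sites]/[total enzyme].
6. If high substrate depresses the rate, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km nears Ki or the top concentration assayed.
7. Remake any important variant together with the parent under a second condition, and confirm that their ratio holds.

Until then, she should call the constants apparent and state that mutation is confounded with expression conditions. She should not apply a correction factor, because the direction of the shift can depend on the variant.

The evidence for this effect is limited to one enzyme, and misfolding is an inferred explanation, with fitting uncertainty a possible contributor. Replicating step 2 will show how much temperature matters for her own protein.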